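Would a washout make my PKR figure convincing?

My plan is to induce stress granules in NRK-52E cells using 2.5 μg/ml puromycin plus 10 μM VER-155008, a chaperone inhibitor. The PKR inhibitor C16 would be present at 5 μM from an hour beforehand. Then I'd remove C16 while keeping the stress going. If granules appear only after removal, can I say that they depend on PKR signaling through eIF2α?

Measure eIF2α phosphorylation and test PKR genetically before making that claim. In your cell line, 5 μM C16 blocks granules while leaving the phosphorylation as high as it is without drug. It also redistributes HuR and TIA-1 from nucleus to cytoplasm. Under your stress mixture, granules and nuclear HuR come back within roughly an hour of washout, so recovery demonstrates reversibility without identifying a target.

Prepare solvent-only, C16-only, stress-only and C16-plus-stress samples. Blot each for phosphorylated and total eIF2α, and stain parallel coverslips for endogenous YB-1 to score granules. Stain HuR too: mean nuclear intensity over mean cytoplasmic intensity falls below the matching solvent control when it relocates.

If granules go and phosphorylation stays, drop the reduced-signaling explanation wherever HuR ends up. Then try a smaller dose that still inhibits PKR, or a knockdown.

*Follow-up: How much can I count on the smaller dose, and what if it does the same thing?*

You can't count on it, since neither option is a demonstrated way around this effect. If the mismatch persists, stop using C16 as evidence for PKR. Measure granules and phosphorylation in PKR-depleted cells without it, and make the claim only if those results support it.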